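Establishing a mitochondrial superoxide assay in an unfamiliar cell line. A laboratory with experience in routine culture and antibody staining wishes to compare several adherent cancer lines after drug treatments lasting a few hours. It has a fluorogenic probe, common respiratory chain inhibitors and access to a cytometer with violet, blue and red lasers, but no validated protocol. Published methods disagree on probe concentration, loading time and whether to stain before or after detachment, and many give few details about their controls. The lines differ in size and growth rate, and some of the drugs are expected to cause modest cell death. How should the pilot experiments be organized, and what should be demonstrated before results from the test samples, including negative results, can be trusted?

Establish a reproducible positive control in each line before testing drugs.

1. Titrate the probe (0.5 to 5 µM for MitoSOX, 15 to 30 minutes, 37°C) against vehicle and 1 to 10 µM antimycin, added after loading. Choose the lowest concentration giving clear separation and mitochondrial staining.
2. Compare staining before and after detachment, then fix the order, confluence and timing.
3. Gate live singlets with DAPI, and include unstained and drug-only samples.
4. Repeat on three days, comparing background-subtracted fold changes within each line, since size affects brightness.

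If you use several hours of rotenone plus antimycin as a control, glucose may mask the response in glycolytic lines. This varies between labs, so compare vehicle and inhibitors with and without glucose, watching viability.

Trust a positive when it occurs in live cells and is suppressed by SOD2 overexpression or confirmed independently. Trust a negative only when your positive control still raises the signal in drug-treated cells and parallel TMRM staining excludes depolarization, which reduces probe uptake.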